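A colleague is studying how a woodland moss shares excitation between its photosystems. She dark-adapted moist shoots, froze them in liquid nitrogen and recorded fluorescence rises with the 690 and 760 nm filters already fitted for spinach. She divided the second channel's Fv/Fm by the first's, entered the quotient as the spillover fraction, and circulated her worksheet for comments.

The worksheet treats everything at 760 nm as PSI emission. In leaves, roughly a tenth to a fifth of Fm there comes from PSII, whose tail lingers as the PSI band dies away. Her quotient is therefore probably too high.

Swapping to the usual leaf optimum of 750 nm would not settle the matter. That value rests on a few flowering plants in State 1, and moss may have its PSI band elsewhere. She needs to locate her own minimum.

I recommend standardising fresh shoots with thirty minutes of weak far-red light. She should record the Fm spectrum and replicate R = Fv/Fm at 690 nm and in 10 nm steps across 730–780 nm, extending to shorter wavelengths if the lowest R falls at 730 nm. PSI should be read where R is least.

Fitting R = γ·R690 + (1 − γ)·RI, with γ = (a + bλ)/Fm and a, b and RI free, then estimates the leftover PSII share γ. If the curve follows the trough and RI lies beneath every reading, she can report (R/R690 − γ)/(1 − γ), with its range for γ of 0–0.20.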